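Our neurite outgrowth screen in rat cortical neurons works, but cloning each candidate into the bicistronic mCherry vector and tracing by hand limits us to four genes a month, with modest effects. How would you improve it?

I'd automate the tracing first, then stop cloning every candidate. Together, those changes should get you to dozens of genes a month.

1. Move to 96-well imaging plates, stain for βIII-tubulin and nuclei, and image automatically at 10x. Use a core's high-content neurite software, or CellProfiler if you only have a motorized microscope. Start around 5,000 to 10,000 surviving cells per well so arbors stay separate, and validate against images you've already traced.

2. Buy untagged, expression-ready ORFs and co-transfect four parts ORF to one part mCherry plasmid, ideally by 96-well electroporation. Most red cells should receive both, but check once with GFP as the candidate. If co-expression is poor, adjust the ratio. Failing that, convert your bicistronic vector to a Gateway destination and transfer ORFs in batches.

3. Give effects room to appear. Embryonic neurons on laminin already grow fast, so try less laminin, postnatal neurons or a CSPG substrate titrated to halve growth. For transcription factors, replating after about three days lets the protein accumulate before the growth you measure begins.

4. Check your vector. A 2A link usually gives a brighter reporter than an IRES, and many proteins tolerate it. However, KLF6 can lose much of its growth effect upstream of 2A-mCherry, even though the related VP16-KLF7 works there. The cause is unclear, so if you use 2A, retest weak and negative candidates untagged. Plotting length against mCherry intensity, with controls treated identically, can reveal effects diluted by weak expressers.

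5. Test stronger candidates. Prioritize genes that change with developmental loss of growth or successful regeneration, then try activated forms, such as VP16 fusions, and pairs of your modest hits.

Put a neutral control and a positive control, such as VP16-KLF7, on every plate, and fill the edge wells with buffer to limit evaporation. Aim for at least 150 transfected neurons per gene in each of three preps, normalize within plates, and treat the prep as your replicate. Confirm hits in fresh preps with the untagged gene.

Before buying a library, run one pilot plate with genes you've already measured, with bicistronic and untagged versions side by side. If co-transfection recovers your best hits, scale up.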